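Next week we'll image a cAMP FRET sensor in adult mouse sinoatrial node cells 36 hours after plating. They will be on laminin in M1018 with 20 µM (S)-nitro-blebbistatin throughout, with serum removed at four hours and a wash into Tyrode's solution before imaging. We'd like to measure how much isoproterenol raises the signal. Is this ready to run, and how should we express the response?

Yes, it is ready. Shortening and rounding are a concern when these cells spend about 40 hours in M1018 with no drug or with BDM, although labs differ over BDM. Your medium already contains 20 µM (S)-nitro-blebbistatin, which keeps them long and spindle-shaped over your interval, with cAMP responses after washout much like those of fresh cells.

Wash as planned, record a stable baseline and add isoproterenol. Using background-corrected FRET ratios, report each cell's response as 100 × (stimulated ratio − baseline ratio) / baseline ratio, and summarize by mouse.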